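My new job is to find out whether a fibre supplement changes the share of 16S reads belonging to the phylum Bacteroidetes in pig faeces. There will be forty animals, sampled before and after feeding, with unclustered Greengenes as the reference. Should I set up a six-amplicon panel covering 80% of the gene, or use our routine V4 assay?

Either way, I would be looking up a fragment among a mass of very similar records. Records that differ only beyond the fragment tie, and a claim to have found one of them is then unsupported. This will certainly happen here, since V4 isolates only about 21% of Greengenes entries, and even six regions isolate only about 40%.

But where would a tie move my reads? Entries with identical V4 sequences are close relatives, and my answer is summed over an entire phylum. Whichever tied entry receives a read, the Bacteroidetes total stays the same. The panel would buy distinctions that I would immediately add back together.

I will use routine V4, classify the reads as usual, total them by phylum, and compare each pig's two samples.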